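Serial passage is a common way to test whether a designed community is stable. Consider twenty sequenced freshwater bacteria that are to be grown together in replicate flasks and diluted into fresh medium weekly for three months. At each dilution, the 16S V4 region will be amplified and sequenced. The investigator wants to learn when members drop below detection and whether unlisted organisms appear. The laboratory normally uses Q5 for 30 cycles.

Choose the polymerase by measuring how many chimeras it makes on a mock community. These hybrid molecules can be mistaken for newcomers, and an enzyme's fidelity does not tell you how common they will be. With a simple V4 mock at 30 cycles, Q5 and Phusion can have around half the base error rate of AccuPrime but roughly eightfold more chimeras. Software deals unequally with the two faults. Preclustering at 2 nt can lower base errors about tenfold, whereas UCHIME can fail to flag between a tenth and half of chimeras at 25 cycles or more.

Prepare the mock by pooling DNA from the twenty strains. Amplify it with Q5, AccuPrime and KAPA HiFi, the latter two being good candidates because they give only about 1–2% chimeras in such mixtures. Run each at 30 and 25 cycles, record the yields, and add the products to a routine sequencing run.

Next, use mothur's seq.error to compare the reads with all possible chimeras of the twenty references. Count how many your usual caller misses, and calculate the error rate after denoising, where a more accurate enzyme can remain two to three times better.

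Then find the lowest cycle number that provides enough library. Fewer cycles reduce both chimeras and base errors in a mock, but 15 will probably leave too little product.

Is a change of enzyme certain to help? No. The ranking has not been established for individually optimised reactions, other regions or diverse communities, and even the better enzymes make some chimeras. Your own mock shows whether the benefit holds at your bench.

Switch before the first passage if a candidate clearly reduces chimeras with similar yield and acceptable denoised errors. If none does, retain Q5 with as few cycles as yield allows. Keep the chosen protocol through the final week.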